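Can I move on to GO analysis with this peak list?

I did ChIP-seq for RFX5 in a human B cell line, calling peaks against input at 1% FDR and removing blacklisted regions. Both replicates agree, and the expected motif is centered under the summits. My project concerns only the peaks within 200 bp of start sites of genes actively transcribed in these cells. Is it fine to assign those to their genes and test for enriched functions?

Yes. Significant peaks become doubtful when a factor that needs open DNA appears to bind closed chromatin. That mainly affects distal calls, and it is why genome-wide lists benefit from requiring overlap with DNase-sensitive regions. Your sites all sit at active promoters, which are already accessible, so that requirement would remove next to nothing. Assign each peak to its gene, allowing both genes at bidirectional promoters, and run the enrichment test with multiple-testing correction. Use the genes expressed in your line as the background, since those were the only ones eligible.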